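An antibody pulls a tagged protein out of a membrane extract, and a partner comes with it. Pull on the partner instead, and the first protein often stays behind, perhaps because a tag is buried or the complex separates. Demanding recovery in both directions therefore strikes real subunits off the list.

Likewise, single mammary cells grown in gel are often scored as progenitors only if they form a visible structure. Some make clones too small to see, so a population of modest growers seems poor in progenitors until the "empty" wells are replated. Each criterion describes the most conspicuous positives, and is mistaken for a definition.

**Exercise**

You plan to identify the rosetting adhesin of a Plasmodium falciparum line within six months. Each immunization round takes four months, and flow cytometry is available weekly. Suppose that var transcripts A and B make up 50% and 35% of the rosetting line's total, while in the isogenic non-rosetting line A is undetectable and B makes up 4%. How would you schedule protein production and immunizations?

**Solution**

It is tempting to schedule A alone, but that imposes a pass mark drawn from ideal cases, which real ones can miss. B's presence in the control corresponds to the failed reverse pull-down or the invisible clone: it looks disqualifying without showing a lack of function. If B is the adhesin and you wait for A's antibodies before changing course, you will find A wanting in month four and finish in month eight at best.

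Such an outcome is possible, though known from very few lines. An exclusive variant whose antibodies stain almost all mature infected cells can be a passenger, probably sharing the surface with the adhesin. Express NTS-DBLα from A and B together, and immunize with both in the first round. While waiting, test each protein on uninfected erythrocytes at 100 µg/ml for an hour on ice. Reserve month five for staining and side-by-side rosette disruption, with IgG against an irrelevant variant as the control.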